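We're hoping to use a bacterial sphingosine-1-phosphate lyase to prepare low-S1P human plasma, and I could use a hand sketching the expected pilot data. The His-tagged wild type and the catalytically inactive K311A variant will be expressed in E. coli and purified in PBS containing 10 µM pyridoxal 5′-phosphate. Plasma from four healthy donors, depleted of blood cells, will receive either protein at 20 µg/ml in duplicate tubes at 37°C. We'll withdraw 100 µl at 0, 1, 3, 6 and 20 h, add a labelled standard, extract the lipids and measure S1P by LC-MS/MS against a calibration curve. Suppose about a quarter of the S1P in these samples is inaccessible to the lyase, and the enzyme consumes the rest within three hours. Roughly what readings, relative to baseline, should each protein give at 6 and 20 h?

Expect the wild type to read about 25% of baseline at both 6 and 20 h, and K311A to stay near 100% at both times. For a donor starting at an illustrative 0.8 µM, that means roughly 0.2 µM with active enzyme and 0.8 µM with the inactive variant.

The lyase cleaves S1P irreversibly into hexadecenal and phosphoethanolamine. On your assumption, the accessible three quarters is gone by 3 h, so further incubation has nothing left to remove. Organic extraction releases the protected quarter from its carriers, and LC-MS/MS therefore sees it as a plateau. It makes no difference to that plateau if the enzyme loses activity overnight, because its work is already done.

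Twenty hours at 37°C does raise the question of whether S1P would disappear anyway, through spontaneous hydrolysis or plasma phosphatases. To alter the sketch, those routes would have to remove a substantial share within a day. However, phosphate monoesters hydrolyse extremely slowly near neutral pH, and the rapid turnover of S1P in the circulation depends mainly on cells, through membrane-bound phosphatases and intracellular enzymes. You have removed the cells, and the S1P is largely bound to HDL-associated apolipoprotein M and albumin, which limits its exposure to soluble phosphatase. Any background loss should be small beside a 75% drop, and the K311A tubes share the same plasma and incubation, so they already measure it. Removing red cells and platelets also removes the main sources that could replenish S1P in the tube.

For the pilot figure, normalize each donor to their own baseline and allow roughly 10 to 15% relative scatter in the measurements. Draw K311A as an essentially flat line, with the wild type falling to about a quarter by 3 h and staying there through 6 and 20 h.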